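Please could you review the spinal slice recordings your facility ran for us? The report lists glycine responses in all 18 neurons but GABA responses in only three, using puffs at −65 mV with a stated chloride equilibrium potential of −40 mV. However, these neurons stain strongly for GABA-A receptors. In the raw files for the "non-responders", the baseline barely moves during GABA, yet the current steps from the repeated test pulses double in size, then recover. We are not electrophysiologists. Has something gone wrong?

The "non-responders" very probably did respond, and our scoring needs revisiting. Doubled test-pulse currents mean that membrane conductance doubled, so GABA opened channels. The baseline can stay flat if −65 mV is near their reversal potential, where they carry no net current.

The stated −40 mV is calculated from the solutions, and neurons can pump chloride below that value. Although both receptors pass chloride, GABA-A currents may also reverse negative to glycine currents in the same cell, perhaps because they arise on dendrites with lower chloride or poorer voltage control. One holding voltage could therefore hide GABA while showing glycine. Evidence for this difference is mixed, so it needs checking in your cells. Alternatively, inward GABA-A current may have been cancelled by outward GABA-B potassium current.

We should first reanalyse all 18 cells for conductance changes with both agonists, which needs no new tissue. We should also check the pipette solution, because caesium would largely exclude the GABA-B explanation.

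To confirm, we would puff both agonists from the same position in a few cells held between −90 and −10 mV. Plotting current against voltage in each cell gives each response's reversal and its conductance (the slope), which is the fairer comparison. A GABA current that reverses near −65 mV and disappears in 10 µM gabazine would establish GABA-A responses, while an inward current revealed by the GABA-B blocker CGP55845 (1–2 µM) would show cancellation.

Meanwhile, please don't quote three out of 18. These recordings may well agree with your staining.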